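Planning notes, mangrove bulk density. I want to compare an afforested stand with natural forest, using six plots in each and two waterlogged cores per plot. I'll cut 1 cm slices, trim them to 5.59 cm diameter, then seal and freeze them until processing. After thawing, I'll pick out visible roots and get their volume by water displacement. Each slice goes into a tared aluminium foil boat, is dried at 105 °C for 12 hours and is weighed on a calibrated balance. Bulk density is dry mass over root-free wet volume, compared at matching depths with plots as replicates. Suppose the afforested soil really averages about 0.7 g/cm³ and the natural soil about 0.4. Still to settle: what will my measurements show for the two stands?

My measurements should show about 0.7 g/cm³ in the afforested stand and about 0.4 g/cm³ in the natural forest, so the afforested soil will come out roughly 0.3 g/cm³ denser at matching depths. With six plots per stand, that should be clear unless plots vary unusually widely.

Each slice has a volume of about 24.5 cm³ before the root correction, so I expect roughly 17 g of dry soil from an afforested slice and 10 g from a natural one. Being waterlogged, each will start with something like 18 to 21 g of water.

Is 12 hours long enough to remove that? Any water left would be weighed as soil and push the densities up. However, these slices are only 1 cm thick, with a broad exposed face, in foil that conducts heat well. At 105 °C, that amount of water should mostly be gone within several hours. Even if residual moisture came to 2% of dry mass, it would add only about 0.014 g/cm³ to the afforested value and 0.008 to the natural one. To erase the difference, the natural slices would need to retain around 7 g of water, about a third of what they started with, while the afforested slices dried completely. That is not plausible for slices this thin.

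The drying schedule can stay as planned, and the plot means should reflect the real difference between the stands.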